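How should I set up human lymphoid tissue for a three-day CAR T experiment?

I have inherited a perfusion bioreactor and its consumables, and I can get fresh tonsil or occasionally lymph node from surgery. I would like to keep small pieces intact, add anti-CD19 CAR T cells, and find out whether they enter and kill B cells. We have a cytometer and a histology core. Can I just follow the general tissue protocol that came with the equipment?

Best answer: Change the mount to 0.5% agarose. General protocols usually sandwich tissue between collagen sponges, which allows lymphocytes to drain into the medium and leaves the tissue less viable. You would be losing your targets before treating them.

On the day of surgery, analyze a few fresh pieces for cell number, B cell fraction and viability. For each chamber, put four 3 mm cubes into 300 µL of the agarose at 40 °C, with no sponges. Let it set, seat it between the two adaptors and add 10 mL of medium. Push and pull 3 mL at 1 mL/min, resting five seconds between strokes.

After 24 hours, add CFSE-labeled CAR T cells to the medium, and give a matched chamber untransduced cells. For a 1:1 ratio, multiply total tissue cells by the B cell fraction. If you had 8 million cells with 50% B cells, you would add 4 million. Use your own counts, as tonsil is often richer in B cells than node.

Don't remove the gel to let them in. Its pore size suggests a barrier, but small numbers arrive and measurably reduce live B cells. Whether they cross the gel or find gaps is unknown.

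Harvest 48 hours after dosing. Dissociate two cubes for Annexin V/DAPI cytometry with subset markers, and judge killing against the untransduced chamber. Section the other two to confirm entry, because cytometry also counts cells clinging to the outside. Expect one or two labeled cells per hundred at best, and treat entry and killing as separate results.

Finally, count the spent medium and calculate retention as tissue cells over tissue plus medium cells. Express viability and subsets relative to that donor's fresh pieces. Tonsil keeps less well than node, and natural killer cells may decline. The evidence is from a single laboratory, so pilot both mounts to see how much you gain.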